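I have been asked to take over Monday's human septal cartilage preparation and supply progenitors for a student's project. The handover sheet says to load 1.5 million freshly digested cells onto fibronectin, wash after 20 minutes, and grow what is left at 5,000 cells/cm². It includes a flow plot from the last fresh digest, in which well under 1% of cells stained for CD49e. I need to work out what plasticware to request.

My first thought was to size the culture from CD49e, since it is part of a fibronectin receptor. However, that stain does not predict binding. Other integrins may do the job, or digestion may reduce detection. I should expect about half the cells to stay.

My estimate is therefore 1.5 million × 0.55 = 825,000 cells. The top of the 35–70% range gives 1.05 million. Dividing by my seeding density gives 165–210 cm², so I will request three T75s, plus control flasks. I will measure yield as input minus cells in the supernatant and washes, checking by microscopy because losses inflate it.

I cannot call half a digest progenitors. The student will need low-density clones that keep proliferating.

I will also grow unattached and unsorted cells. Their growth and stem cell markers will probably match the attached fraction, which has shown no matrix gain over unsorted cells. Collagen expression and unattached cells' multipotency remain unsettled, so I will compare three-dimensional matrix, collagens I and II, and three-lineage differentiation at equal passage.

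Evidence is thin and laboratories disagree, so I will verify this across several donors.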